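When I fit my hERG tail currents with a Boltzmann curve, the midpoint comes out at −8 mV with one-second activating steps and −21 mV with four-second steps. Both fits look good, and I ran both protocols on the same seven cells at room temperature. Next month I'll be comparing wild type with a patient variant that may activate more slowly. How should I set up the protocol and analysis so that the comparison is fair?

Use steps long enough for each construct to approach steady state, and measure activation kinetics separately. hERG activates over seconds near its midpoint at room temperature, so short steps shift the curve positive while still giving a good Boltzmann fit. A slower variant could therefore appear shifted with no change in equilibrium gating, and even four seconds may be too short for wild type.

1. Pilot both constructs with 4, 8 and 16 second steps, going to 30 if needed. Choose a common duration at which doubling moves the slower construct's midpoint by less than about 2 mV.

2. Hold at −80 mV, step from −70 to +40 mV in 10 mV increments, and record tails at −50 mV. Extend the range if they do not saturate. Start with 10 to 15 seconds between sweeps, checking that both constructs close fully.

3. Fit peak tails for each cell separately, and compare midpoints and slope factors with confidence intervals. Around 10 to 15 cells per construct across at least three transfections is a reasonable start, which you can refine using the scatter in your seven cells.

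4. Measure activation with an envelope of tails, stepping to 0 and +40 mV for durations from about 20 ms to several seconds. Inactivation distorts the current during the step, so use peak tail against duration.

5. Interleave constructs at the same measured temperature, compensate series resistance by 70 to 80%, and keep voltage errors below 5 mV. Start at a fixed time after break-in and repeat a reference pulse, since rundown and drift matter in long protocols.

If the variant never settles, report an apparent midpoint with its step duration. You can also activate fully, then step back to each test voltage for the same duration. The activation and deactivation midpoints bracket the equilibrium value.

Finally, add a ventricular action potential clamp at 35 to 37 °C, because slow activation could reduce repolarising current even if the equilibrium midpoints match.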